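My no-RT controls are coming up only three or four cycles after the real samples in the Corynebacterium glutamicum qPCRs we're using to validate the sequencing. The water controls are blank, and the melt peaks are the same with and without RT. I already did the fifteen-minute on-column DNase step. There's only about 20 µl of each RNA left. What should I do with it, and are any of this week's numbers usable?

You almost certainly have genomic DNA left in the RNA, and I'd treat it again with DNase in solution. Blank water controls argue against contaminated reagents, and matching melt peaks fit the same target being amplified from the chromosome. A single on-column digest often leaves this much behind.

Try one sample first, then treat 10 µl of each and keep the rest at −80°C. Bring it to 25 µl with water, buffer and 1 µl of TURBO DNase, staying below about 5 µg of RNA. Incubate for 30 minutes at 37°C, add another 1 µl and give it 30 minutes more. Remove the enzyme with the TURBO DNA-free inactivation reagent, which loses little RNA. If your RNA is dilute, use a small cleanup column and elute in 10 to 15 µl instead. Avoid heating it in the digestion buffer, because magnesium promotes RNA fragmentation.

Before making cDNA, run the treated RNA directly in qPCR at the input your normal wells receive. You want the no-RT signal at least five cycles behind the real sample, and ideally ten. Use your most weakly expressed target, since it suffers most. If DNA persists, digest again, or extract fresh cultures with less biomass per column and include the solution digest from the start.

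This week's numbers are provisional. A gap of three to four cycles means DNA contributes roughly 6 to 13% of the signal. That won't explain away a fourfold change, but it matters for subtle differences. Check the gap for each gene and sample, including your reference genes, and keep measurements where both exceed five cycles. Where you have matched no-RT wells, you can subtract their contribution after converting Cq values to linear quantities. That is fine for a lab meeting, but for publication I'd repeat the comparison with all samples treated alike.

If the sequencing used these same preparations, check it for DNA too, which shows as even background across silent regions on both strands.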